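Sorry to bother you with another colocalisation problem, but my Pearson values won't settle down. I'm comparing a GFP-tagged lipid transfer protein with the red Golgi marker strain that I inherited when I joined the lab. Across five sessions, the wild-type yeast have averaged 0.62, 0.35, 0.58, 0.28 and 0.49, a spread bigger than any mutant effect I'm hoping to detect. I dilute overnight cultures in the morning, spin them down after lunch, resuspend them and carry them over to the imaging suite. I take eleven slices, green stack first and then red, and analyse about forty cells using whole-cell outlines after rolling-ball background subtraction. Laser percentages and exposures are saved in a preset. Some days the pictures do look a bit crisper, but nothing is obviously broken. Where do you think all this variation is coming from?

My best bet is sample handling, since many lipid transfer proteins leave the Golgi within minutes of losing glucose. In order, I'd suspect:

1. Cells starve in the pellet or buffer. Carry the growing culture over at OD600 0.4 to 0.6, settle it on concanavalin A and image in fresh glucose medium. Check what your red marker is, too. Starvation can release peripheral Golgi proteins, so a transmembrane marker is safer.
2. Golgi move between stacks. Acquire both colours at each slice.
3. Signal quality varies, and noise lowers Pearson. Check laser output and multicolour beads each session.

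To distinguish them, image one culture both fresh and after your usual routine, taking green, red, then green again. Diffuse GFP after handling implicates starvation, while displaced green spots reveal movement. If both channels were dimmer on your low days, suspect the optics.

Should Pearson still wander, measure GFP enrichment within red spots over cytoplasm, always against same-day wild type.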